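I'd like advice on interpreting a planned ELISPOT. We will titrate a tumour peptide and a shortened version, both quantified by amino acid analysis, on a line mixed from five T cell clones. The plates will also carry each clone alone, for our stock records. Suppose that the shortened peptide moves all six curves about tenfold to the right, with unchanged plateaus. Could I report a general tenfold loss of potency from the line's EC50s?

Most people would first question the stock concentrations, but your amino acid analysis covers that.

I looked harder at the mixing, because a pooled response can mute a change confined to one member. In a polyclonal line, a high-avidity minority could lose its low-dose response while the majority held the EC50 almost still.

For that to happen, the members must change differently. In your supposed result, every clone has been measured alone, and all move in the same direction by the same factor. Their sum must move by that factor too, whatever their starting sensitivities.

Your conclusion would stand. Fit the line's two curves as usual, and report the EC50 ratio with its confidence interval.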